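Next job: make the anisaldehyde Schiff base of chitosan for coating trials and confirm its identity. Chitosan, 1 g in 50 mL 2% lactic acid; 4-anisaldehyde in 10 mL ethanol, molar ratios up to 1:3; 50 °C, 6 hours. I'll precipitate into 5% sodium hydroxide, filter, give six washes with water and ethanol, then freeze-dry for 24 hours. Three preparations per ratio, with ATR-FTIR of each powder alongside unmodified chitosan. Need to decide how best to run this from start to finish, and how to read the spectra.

Aromatic bands near 1605, 1510 and 830 cm⁻¹ could also come from adsorbed anisaldehyde. However, that dissolves readily in ethanol, so six washes should leave little, and any substantial residue would show its carbonyl near 1680–1700 cm⁻¹. Hydrogen bonding would not create an imine band. The procedure can stand.

I'll dissolve the chitosan fully, add the aldehyde dropwise, stir for six hours at 50 °C, precipitate, wash to neutrality finishing with water, and freeze-dry. After normalising the spectra near 1030–1070 cm⁻¹, I'll look for C=N near 1640 cm⁻¹, sharper than chitosan's neighbouring amide I. That band, with aromatic bands and no aldehyde carbonyl in all three preparations, confirms the Schiff base.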